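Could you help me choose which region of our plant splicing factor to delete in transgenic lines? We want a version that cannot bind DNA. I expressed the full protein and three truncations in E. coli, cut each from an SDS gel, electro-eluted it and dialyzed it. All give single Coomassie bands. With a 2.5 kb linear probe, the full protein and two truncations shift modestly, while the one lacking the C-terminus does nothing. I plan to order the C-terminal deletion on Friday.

Ordering now could commit you to deleting the wrong region. Bacterial RNA can survive SDS boiling, electrophoresis and electro-elution and mask DNA binding, so your inactive truncation may simply carry more RNA.

1. Split same-age stocks of all four proteins. Incubate half for 30 minutes at 37°C with RNases A and T1, starting at 0.5 and 20 units per 500 ng, and half with buffer. Use the lowest effective dose.
2. Confirm that each treated protein stays soluble, shows no RNA on stained agarose, and has an A260/280 around 0.5–0.7 once digestion products are removed.
3. If RNA persists or protein precipitates, try anion exchange or on-column 4–8 M urea washes with refolding. Their effects on DNA binding are untested, so process the full protein alongside.
4. Titrate both halves, starting with 0.1–0.8 µg against 10–15 ng probe. Include probe alone, probe with each carried-over RNase concentration, and both halves without probe. RNase A can bind DNA, and co-purified DNA can imitate a shift.

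Order the deletion only if that truncation remains inactive when soluble and RNA-free while the full protein binds.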